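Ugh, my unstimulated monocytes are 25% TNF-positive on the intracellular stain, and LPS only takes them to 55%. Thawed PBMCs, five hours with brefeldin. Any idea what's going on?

My best bet is that something is activating your monocytes, since background should usually be below about 5%.

- Endotoxin in serum or medium is likeliest. Try fresh reagents and another low-endotoxin serum lot, and pipette LPS last.
- Thawing and adherence can induce TNF and blunt the LPS response. Check viability, rest for two hours and use polypropylene.
- Nonspecific staining can mimic TNF, so use Fc block, a viability dye and titrated antibody.

Compare old and fresh medium, including an aliquot fixed straight after thawing. Positivity in that aliquot suggests staining artefact, while improvement with fresh medium implicates contamination. If neither appears, try fresh PBMCs.

Add brefeldin together with 100 ng/ml LPS, because early TNF otherwise escapes, which could explain your modest 55%.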